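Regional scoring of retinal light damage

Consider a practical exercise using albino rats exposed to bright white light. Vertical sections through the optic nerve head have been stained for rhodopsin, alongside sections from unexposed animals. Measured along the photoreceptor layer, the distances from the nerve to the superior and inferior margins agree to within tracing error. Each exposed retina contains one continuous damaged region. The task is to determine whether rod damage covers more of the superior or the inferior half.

A landmark can stand for the boundary between halves only if it lies halfway along the tissue. The optic nerve head of the adult zebrafish fails this test. It sits ventrally, so a central band of damage can be dorsal to the nerve yet mostly within the ventral half, and such sections must be divided at the measured midpoint. In these rat sections, the nerve is equally far from both margins. The customary division at the nerve is therefore correct.

1. Choose intact sections containing both margins, and identify the superior side from the orientation mark made at dissection.

2. Image exposed and unexposed tissue with identical settings. Set the centre of the nerve head as zero, and trace outward in both directions along the curve of the photoreceptor layer.

3. Fix a damage criterion before scoring, such as a reduction in rhodopsin signal of at least 50%. Take normal signal from corresponding positions in the unexposed animals.

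4. Mark the lesion's borders and measure the damaged length on each side of zero. Do not score the normal absence of photoreceptors at the nerve head as damage.

5. Calculate each half's extent as 100 × damaged length ÷ distance from nerve to margin.

6. Average replicate sections, then subtract inferior from superior extent for each rat. Report the mean paired difference and its confidence interval, treating animals as the replicates.

The result describes how far damage spreads in each half. Two lesions of equal length may contain very different numbers of surviving cells, so assess severity, if required, by counting photoreceptor nuclei at matched distances on either side of the nerve. A longer lesion also does not prove that the rods there are intrinsically more vulnerable, since the halves may have received different amounts of light.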